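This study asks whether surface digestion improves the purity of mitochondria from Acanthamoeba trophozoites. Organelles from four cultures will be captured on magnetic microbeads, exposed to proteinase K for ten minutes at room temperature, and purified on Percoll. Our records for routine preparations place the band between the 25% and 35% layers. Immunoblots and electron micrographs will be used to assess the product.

The primary fraction for digested samples will be the 35%/50% interface, while that for undigested controls will be 25%/35%. Proteolysis can increase the buoyant density of intact mitochondria, probably by detaching light membranes of other organelles. Sampling both at the routine position could therefore compare control mitochondria with leftover debris. Bead loss is no reason to look higher, because beads do not determine the interface reached.

Each preparation will be split before digestion. Both halves will run on isotonic gradients containing 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll, at 42,000 g for 60 minutes at 4 °C. We will recover both interfaces separately by side puncture and blot them for mitochondrial and contaminant markers.

Purity will be scored in micrographs as mitochondrial area divided by the area of all cellular material. Continuity of both membranes will be scored separately, since depth establishes neither cleanliness nor damage. The expected shift rests on one strain, so marker distribution will override our fraction assignments if they disagree.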